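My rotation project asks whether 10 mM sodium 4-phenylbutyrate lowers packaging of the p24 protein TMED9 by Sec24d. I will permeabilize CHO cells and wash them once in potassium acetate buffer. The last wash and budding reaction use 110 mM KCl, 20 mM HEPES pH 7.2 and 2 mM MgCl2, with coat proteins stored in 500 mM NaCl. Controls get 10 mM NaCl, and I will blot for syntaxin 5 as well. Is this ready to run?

Yes, it is ready. With this drug, the thing to look for is acetate that is still present while the coat selects cargo. Crystals of human Sec24a grown in 500 mM acetate have that anion on the B-site arginines used by p24 signals and 4-phenylbutyrate, which makes it a possible competitor in a reaction full of it.

In your protocol, the last wash is in KCl. That removes the acetate before the membranes meet the purified coat, and neither the reaction buffer nor the protein stocks put it back. There is nothing to gain by reformulating the permeabilization buffer or the first wash.

Prepare the cells as written and divide one membrane suspension among the drug reaction, the NaCl control and a tube with no coat. After budding, collect the vesicles and confirm that both proteins are released in a coat-dependent way. Divide the TMED9 signal by syntaxin 5, which Sec24d captures independently of the B site, and express the treated ratio as a fraction of the control. Go ahead with the buffers you have.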